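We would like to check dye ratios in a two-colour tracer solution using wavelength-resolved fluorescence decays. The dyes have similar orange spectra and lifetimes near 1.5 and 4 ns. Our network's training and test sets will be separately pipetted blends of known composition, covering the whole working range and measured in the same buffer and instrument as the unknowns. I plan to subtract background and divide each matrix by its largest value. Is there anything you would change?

Your scaling is reasonable. The concern with similar spectra and distinct lifetimes arises when a network learns from summed pure references. With one scale factor per matrix, it can then pass synthetic tests yet miss a minor component in real samples. Your network will learn from measured blends, so there is no gap between sums and real mixtures to cross, and your test set measures real accuracy. Keep repeat measurements of any one blend in the same set, check the errors at low fractions, and proceed with whole-matrix normalization.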